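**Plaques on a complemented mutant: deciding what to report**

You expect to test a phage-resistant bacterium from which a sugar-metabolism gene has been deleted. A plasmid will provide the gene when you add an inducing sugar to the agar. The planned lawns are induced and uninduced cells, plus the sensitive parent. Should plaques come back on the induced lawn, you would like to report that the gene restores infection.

**Possible problem:** The sugar could be responsible. In the *pgm* deletion of *Erwinia amylovora* CFBP1430, 0.2% arabinose on LB restores infection by phages Bue1, L1 and S2 with the gene still missing. How far this extends to other species, genes or sugars remains open. The parent cannot reveal it, being sensitive under both conditions.

**Check:** Plate the mutant carrying empty vector, with and without inducer, beside your other lawns. Match the medium, stock and dose. Spot dilutions of each phage you intend to score, since phages differ, and do not substitute another assay.

**Action:**
- If only the complemented mutant regains sensitivity, credit the gene. This includes rescue without inducer when the empty vector gives none.
- If both induced mutant strains show plaques, count them and credit only the titer gained over empty vector.
- If the inducer rescues both equally, treat that comparison as uninformative. Hold the claim, and try a native promoter or non-sugar inducer first.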